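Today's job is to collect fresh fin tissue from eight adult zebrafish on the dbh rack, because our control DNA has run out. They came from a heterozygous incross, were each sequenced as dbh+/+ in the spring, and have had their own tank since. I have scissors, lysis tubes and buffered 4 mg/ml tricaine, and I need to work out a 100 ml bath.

With this line, my concern would be adult homozygous nulls, for which ordinary anesthesia is often lethal. Any group that might include them needs 0.08 mg/ml throughout. These eight, though, are sequenced wild types housed apart, and having mutant siblings does not put them at risk. The normal 0.16 mg/ml is right. I will measure 4 ml of stock into 96 ml of system water, sample each fish when it is unresponsive but breathing steadily, and see it swimming in clean water before returning it to the rack.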